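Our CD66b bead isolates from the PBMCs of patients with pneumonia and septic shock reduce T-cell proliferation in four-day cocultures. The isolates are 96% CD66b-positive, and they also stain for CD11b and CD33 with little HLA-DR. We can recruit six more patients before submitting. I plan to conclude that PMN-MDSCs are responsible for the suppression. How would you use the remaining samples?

Use them to find out which cells suppress. Your isolates may combine CD66b-high granulocytic cells with CD66b-low CD14⁺CD15⁻ cells resembling M-MDSCs, and both would fit the staining you describe. How common this is remains uncertain, so stain each new sample for CD14 alongside CD66b, before and after the beads, and count both populations among live singlets without gating out monocytes. Then sort CD66b-high CD14⁻ and CD66b-low CD14⁺ cells and test them separately at matched ratios to T cells. Attribute your existing results to a CD66b⁺ fraction that possibly contained both.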